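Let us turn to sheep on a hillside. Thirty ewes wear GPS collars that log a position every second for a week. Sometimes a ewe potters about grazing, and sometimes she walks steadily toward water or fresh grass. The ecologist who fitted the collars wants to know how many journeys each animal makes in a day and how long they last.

You might feed log speed to a Gaussian hidden Markov model. But one bad fix, improbable under both states, can favor walking thousands of times over and invent a journey. Give each state a Student's t density instead, proportional to (1+z²/5)⁻³, where z is distance from its mean in scale units. Now a wild value counts for little. While fitting, share the scale and fix switching at Δt/τ, trying τ = 86,400 seconds and then varying it. Experience here comes from worms, so check your collars: shuffle the frames and refit, and journeys should largely disappear.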